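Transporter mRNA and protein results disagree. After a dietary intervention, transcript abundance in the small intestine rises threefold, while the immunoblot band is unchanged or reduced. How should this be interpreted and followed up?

The disagreement may be real, since transcript abundance often predicts transporter protein poorly, but the blot should be checked first. The mRNA increase alone does not establish greater transport capacity.

The likeliest technical causes are protein loss and mismatched sampling. Smaller fragments suggest proteolysis, which calls for cold collection with protease inhibitors. Some transporters degrade even in promptly frozen scrapings, so if fragments persist, test villi released from well-washed tissue with cold EDTA. Signal at the top of the gel suggests aggregation, usually avoided by denaturing at 37°C instead of boiling. Take RNA and protein from the same preparation, because expression varies sharply along the intestine. Confirm antibody specificity, check linearity with a dilution series, and normalise to total protein and at least two stable reference genes. Villin helps reveal whether the diet changed enterocyte content.

If the result holds, consider timing, trafficking and turnover. Protein can lag behind mRNA, so sample at roughly one, three and seven days, at a fixed hour. Internalisation can reduce a brush border signal without changing total protein, which immunostaining or comparison with whole homogenate will show. Faster degradation or reduced translation can be tested afterwards by a cycloheximide chase in organoids or polysome profiling.

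The most useful next experiment combines mRNA, protein, localisation and substrate uptake in the same animals, with the physiological conclusion resting on uptake.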